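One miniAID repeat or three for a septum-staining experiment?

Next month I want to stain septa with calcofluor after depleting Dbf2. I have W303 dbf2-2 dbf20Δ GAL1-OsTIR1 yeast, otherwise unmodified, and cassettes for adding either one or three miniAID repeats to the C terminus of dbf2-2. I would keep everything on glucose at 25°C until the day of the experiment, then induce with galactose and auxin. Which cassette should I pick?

**Best answer:** Pick three, but put CDC14-TAB6-1 in first. Both cassettes are lethal on dbf2-2 in W303 dbf20Δ, even with no induction, mostly because the nucleolus releases too little of the phosphatase Cdc14. CDC14-TAB6-1 weakens that retention, so the cells grow well, and galactose with auxin still stops the three-repeat version multiplying.

That allele deregulates Cdc14, so every control you stain must have it as well. A growth block doesn't guarantee that Dbf2 is gone, so blot a time course and stain once the protein is depleted.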